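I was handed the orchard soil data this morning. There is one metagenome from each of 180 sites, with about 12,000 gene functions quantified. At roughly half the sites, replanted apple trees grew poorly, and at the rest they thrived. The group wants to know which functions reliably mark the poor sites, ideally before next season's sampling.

I take "reliably" to mean selected in all ten of my train/test splits. That gives each split a veto, so I need steady rankings above all. My instinct is SHAP, but it can leave no common features where averaged Gini keeps some, and accuracy wouldn't warn me. That advantage isn't found everywhere, so I'll tally selections under both using matching splits.

For each training set, then, I need 20 random forests, varying the seed and validation subset. I'll average their normalized Gini vectors, sort downward, and cut at the knee, where the curve sags farthest below its end-to-end line. Then I'll refit on what remains, stopping by round five.

Which round do I hand over? The best median AUC is my starting point. But if these soils are easy to distinguish, a few functions could carry the classifier while I throw away other informative ones. I'll save every list and revisit earlier rounds if the winner looks sparse.

I also want the eight-of-ten list and an unpruned AUC for comparison. Repeatable doesn't mean true, so next season's new sites must confirm it.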